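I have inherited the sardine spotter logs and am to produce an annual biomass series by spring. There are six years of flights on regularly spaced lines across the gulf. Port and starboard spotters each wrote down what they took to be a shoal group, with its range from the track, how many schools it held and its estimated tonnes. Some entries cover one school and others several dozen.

Before fitting any detection curve, I should ask whether spotters carved up close groups and combined far ones. A curve would mistake that for overlooked sardines and inflate biomass, with or without group size. Schools and tonnes survive regrouping, so I'll plot their totals in equal distance bands, resampling transects to judge noise. If they're flat out to w, my index is simply tonnes inside that strip over 2wL, with L the track length searched. If they sag as well, I'll tighten the strip or fit detection, ideally school by school.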